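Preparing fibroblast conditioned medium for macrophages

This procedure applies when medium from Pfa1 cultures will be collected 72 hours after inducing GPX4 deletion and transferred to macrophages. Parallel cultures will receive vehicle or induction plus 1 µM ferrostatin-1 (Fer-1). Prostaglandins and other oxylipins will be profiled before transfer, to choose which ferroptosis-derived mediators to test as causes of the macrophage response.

1. Prepare an additional batch from uninduced cells given Fer-1. This treatment suppresses basal prostaglandin release in Pfa1 cultures, so choosing candidates because they return to vehicle levels could send you after the wrong mediator.

2. Incubate a batch without cells. Many oxylipins in ferroptotic medium exceed live-cell levels without exceeding this batch, perhaps because dead cells no longer consume them. Several prostaglandins exceed both.

3. Profile all five batches and count the uninduced cells. Check that basal concentrations allow a decrease to be quantified. The counts show whether fewer cells explain it.

4. Where Fer-1 lowers basal output, compare the protected culture with Fer-1 alone. Try an interaction test on log concentrations to compare fold induction with and without inhibitor. Its usefulness here awaits confirmation, so cross-check with induced and uninduced FSP1-overexpressing cells. Agreement implicates lipid peroxidation, though not necessarily death.

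5. Take a lipid forward as a released, Fer-1-sensitive candidate only if it exceeds both cell-free and live-cell medium and shows rescue against the appropriate baseline.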